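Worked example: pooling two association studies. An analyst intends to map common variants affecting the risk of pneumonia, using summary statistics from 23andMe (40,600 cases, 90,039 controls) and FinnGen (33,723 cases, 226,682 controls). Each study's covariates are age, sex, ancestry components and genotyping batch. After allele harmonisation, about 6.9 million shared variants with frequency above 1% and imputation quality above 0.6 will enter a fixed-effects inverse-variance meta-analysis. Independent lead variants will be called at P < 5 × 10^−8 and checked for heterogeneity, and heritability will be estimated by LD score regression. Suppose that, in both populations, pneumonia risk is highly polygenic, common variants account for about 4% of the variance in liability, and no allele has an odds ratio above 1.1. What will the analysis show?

Your readout is an allele frequency difference between people with and without recorded pneumonia, so start with how small a difference it can resolve. The effective sample size is about 230,000. At 30% allele frequency, the standard error of the log odds ratio is roughly 0.0065, putting genome-wide significance near an odds ratio of 1.04. Spread 4% of liability across thousands of variants and nearly all will fall below that.

Smoking is one other source of signal, since you haven't adjusted for it. However, an allele that increases smoking and thereby causes pneumonia really does affect pneumonia risk, and belongs in the stated 4%. It would mislead only if you claimed a direct role in lung defence. Most smoking alleles also have effects too small to reach significance through that route, although the strongest, near CHRNA5, could appear and should be annotated accordingly.

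Residual ancestry could also produce frequency differences, but adjustment within each study should leave little. With no genetic signal at all, you would expect a flat quantile plot and an LD score slope near zero. Stratification mainly raises the intercept, whereas polygenicity makes the statistics rise with LD score.

Finally, self-report and registry diagnoses capture somewhat different illness. That may dilute pooled effects, but with effects this small it is unlikely to produce marked heterogeneity at most leads.

Expect a few genome-wide significant loci, plausibly a handful and possibly none, with odds ratios around 1.04 to 1.08 that are somewhat exaggerated by selection. The statistics should be mildly inflated, with a mean chi-square of roughly 1.1 to 1.2 and an intercept near one. LD score regression should find clearly nonzero heritability, near or a little below 4% on the liability scale, depending on assumed prevalence. The significant loci will explain very little of it.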